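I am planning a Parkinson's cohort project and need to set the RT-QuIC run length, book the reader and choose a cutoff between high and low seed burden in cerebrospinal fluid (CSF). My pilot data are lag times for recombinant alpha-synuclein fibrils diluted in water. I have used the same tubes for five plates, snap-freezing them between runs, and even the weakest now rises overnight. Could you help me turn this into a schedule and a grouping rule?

Rebuild the calibration first, because both decisions depend on it. Water-diluted fibrils can seed markedly faster after one freeze and thaw, and faster still after several, especially at the dilute end. An overnight limit could therefore miss slow positives, while your curve could understate burden.

1. Store concentrated stock in single-use aliquots and dilute it on the day. Run a fresh water series beside your old tubes, since evidence for the freezing effect is limited to one laboratory.
2. Prepare the working standards in seed-negative CSF. Recombinant seeds in CSF show no obvious change with repeated snap-freezing, although patient seeds may differ.
3. Spike one identical low dose into negative CSF from several donors, alongside water. CSF accelerates some assays and inhibits others, and donors can differ by hours.
4. Book enough time for the slowest donor's weak spike, with a margin, and confirm that unseeded controls remain flat that long.
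5. Fit lag = a − b × log10(concentration) to the straight part of the CSF curve. A donor spread of D hours corresponds to a 10^(D/b)-fold spread in apparent burden.

Choose your cutoff only then. Treat burdens as approximate, and leave patients unclassified where donor variation could carry them across it.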